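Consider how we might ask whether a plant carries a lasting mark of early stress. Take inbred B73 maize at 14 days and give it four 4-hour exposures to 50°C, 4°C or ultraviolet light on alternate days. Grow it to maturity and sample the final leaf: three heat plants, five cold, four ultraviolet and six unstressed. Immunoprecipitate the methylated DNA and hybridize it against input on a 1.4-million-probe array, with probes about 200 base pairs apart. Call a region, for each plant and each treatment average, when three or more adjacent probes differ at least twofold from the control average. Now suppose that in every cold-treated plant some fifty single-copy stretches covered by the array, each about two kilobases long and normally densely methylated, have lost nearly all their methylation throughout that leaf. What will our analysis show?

The array responds to how much of each fragment the methylcytosine antibody recovers relative to input. A densely methylated stretch that loses nearly all its methylation gives about the largest change this method can see. Because your stretches are single-copy, methylated copies elsewhere will not mask the loss, and because it extends throughout the leaf, unaffected cells will not dilute it.

The main concern is whether background binding, ratio compression and noise could hold the difference below twofold. They could for a partial change or a few cytosines, but here I would roughly expect a severalfold drop. Each stretch spans about ten probes, and you need only three adjacent ones. Fragments of a few hundred bases that reach into methylated flanks will blur the edges while leaving the centre depleted. Fifty regions also occupy only about 500 of 1.4 million probes, so normalization will not remove the effect.

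Noise or ordinary variation between plants could also generate calls, especially as neighbouring probes share fragments. Without a cold effect, though, these would be scattered among individuals and mostly fade on averaging. They would not recur at the same fifty sites in all five cold plants.

Your analysis should therefore call most or nearly all of the fifty as hypomethylated in the cold average, and largely the same regions in each cold plant, with an occasional miss where probes perform poorly. They will stand out against the controls as a consistent cold-associated signature, above a background of sporadic individual calls.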